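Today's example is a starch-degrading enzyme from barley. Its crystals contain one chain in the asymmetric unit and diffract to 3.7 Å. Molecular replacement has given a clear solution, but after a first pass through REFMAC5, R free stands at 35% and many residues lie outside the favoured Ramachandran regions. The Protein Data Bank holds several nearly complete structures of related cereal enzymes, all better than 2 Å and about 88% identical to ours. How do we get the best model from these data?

Data like these arise when molecules pack imperfectly, so that the fine detail fades from the diffraction pattern. Too few reflections remain to locate every atom, and we must supply outside knowledge.

You might start with riding hydrogens, since they add steric information without adding parameters. Yet in REFMAC5 at worse than 3 Å, they usually raise R free by about half a percentage point. The reason is not established. Write down MAKE HYDROGEN NO. You might also want a small fixed X-ray weight, but that usually costs a few tenths of a point, so leave weighting automatic.

Now choose high-resolution homologues with at least 75% coverage and identity, preferably above 85% identity. Rank them by global plus local r.m.s.d. to your model, lowest first, and generate restraints in ProSMART.

Next come two separate runs. The first is 40 cycles with homologue restraints and no jelly-body restraints, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. The second takes that output through 20 cycles with jelly-body restraints at sigma 0.01 and no external restraints. You pull the model towards its relatives, then let it relax into your data. If you apply both together, the pull is never released.

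Repeat with the closest one, two and three homologues, the most different one, two and three, and all together. Also try backbone hydrogen-bond restraints, and jelly-body restraints alone.

Keep the run with the lowest Q = R free + c × (best MolProbity percentile − this run's percentile). Here c is the R free range divided by the percentile range, or zero if the percentiles are identical.

Expect to gain two or three points, slightly flattered by picking a winner. Check the Ramachandran plot and difference maps, and if progress stalls, redo molecular replacement with other conformations. This advice rests on single-chain structures and an older REFMAC5, so test your version with and without hydrogens.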